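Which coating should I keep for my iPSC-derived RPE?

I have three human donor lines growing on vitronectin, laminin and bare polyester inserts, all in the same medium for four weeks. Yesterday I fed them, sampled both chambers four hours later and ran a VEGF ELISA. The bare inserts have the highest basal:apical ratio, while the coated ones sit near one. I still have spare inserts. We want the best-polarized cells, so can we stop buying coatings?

Best answer: Stain your spare inserts before deciding. Properly polarized RPE can give a flat or reversed four-hour VEGF ratio on a coating, which flatters bare membranes. The coating might retain basal VEGF, or the collection might end before apical clearance matters. Neither explanation is established.

Rank the surfaces by the position of bestrophin-1 (BEST1), a basolateral membrane protein. Fix in 4% paraformaldehyde for 30 minutes, cryoprotect in sucrose and cut 10 µm frozen cross-sections. Stain BEST1 and nuclei, then image at about 63×. For each side of the cells, divide summed fluorescence by signal area. Divide the basolateral value by the apical value, and read anything above one as correct polarity.

Compare the mean index across your three donors. If the coating differences fall within donor variation, call it a tie and choose by resistance, morphology and culture success. Your winner should also have continuous junctions and circumferential actin.

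The evidence here is limited and comes from pig cells, so check that your lines express BEST1 clearly and that the ranking repeats. Keep VEGF as supporting evidence only.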